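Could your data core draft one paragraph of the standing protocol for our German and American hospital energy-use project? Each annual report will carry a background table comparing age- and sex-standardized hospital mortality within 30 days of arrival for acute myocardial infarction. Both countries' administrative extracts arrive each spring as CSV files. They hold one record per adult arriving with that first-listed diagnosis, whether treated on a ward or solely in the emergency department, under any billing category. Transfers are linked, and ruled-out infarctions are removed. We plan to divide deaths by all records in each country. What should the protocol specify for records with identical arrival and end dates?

Identical arrival and end dates record only that an episode finished before midnight. Such episodes can include early deaths, transfers, discharges and departures against advice. The quantity wanted is the proportion of adults arriving with infarction who die in hospital within 30 days, so the issue is whether any of these records fall outside that population or enter it differently in the two countries.

The largest potential difference concerns admission. A patient who dies shortly after arrival might count as an inpatient in one system and as an emergency or observation case in another. That would distort a comparison built on inpatient files. These extracts, however, include ward and emergency-only care under every billing category, so the patient is counted in both countries regardless of the label.

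A same-day transfer could otherwise appear as a survivor at the first hospital and a second case at the next, but linkage has already joined those stays. A brief visit ending in live discharge could represent a suspected infarction that was never confirmed, but ruled-out cases have been removed. The usual reasons for excluding very short stays are thus already dealt with.

Exclusion would itself introduce error. Deaths from infarction are concentrated early, so dropping all same-day records would remove some of the sickest patients, while dropping only same-day survivors would shrink the denominator according to outcome. Either rule would also depend on the clock, treating a two-hour stay at noon differently from one spanning midnight. The planned calculation needs no adjustment for these records.

The protocol should read: "Records with identical arrival and end dates are retained in both countries. Each counts once in the denominator and, if the patient died in hospital, once in the numerator as a death on day zero. No minimum length of stay applies, and age and sex standardization proceeds as for all other records." This rule can be adopted with high confidence.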